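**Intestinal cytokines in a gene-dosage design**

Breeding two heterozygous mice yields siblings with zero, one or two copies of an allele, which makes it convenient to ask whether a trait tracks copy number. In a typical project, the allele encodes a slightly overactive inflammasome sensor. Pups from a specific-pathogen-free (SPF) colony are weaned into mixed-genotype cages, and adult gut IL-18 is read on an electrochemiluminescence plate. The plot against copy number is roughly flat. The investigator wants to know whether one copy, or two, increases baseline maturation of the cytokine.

A flat plot from colonized mice cannot answer this question. Intestinal microbes raise IL-18 at every gene dose, potentially enough to obscure the allele altogether. Mixed caging spreads that stimulus evenly without reducing it. The remedy is to repeat the series in germ-free animals beside an SPF series. Without microbes, mice lacking the allele should have almost no intestinal IL-18, whereas production caused by the allele can continue.

Begin by testing serum from the present colony, where raised IL-18 may already be visible and can justify several months of work. Have a gnotobiotic unit implant heterozygous embryos in germ-free dams, and cross the offspring to regenerate all three genotypes. Maintain isolator housing to the day of sampling, and document sterility with cultures and 16S PCR. Antibiotic treatment depletes the flora only partly and is not an established replacement.

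Three genotypes in two environments make six groups. Balance them for age and sex, and size them using pilot variability. Retaining the SPF half also protects against losing an effect that requires bacterial ligands.

Collect serum along with full-thickness ileum and colon, since mature IL-18 may be undetectable in isolated epithelium. Flush, weigh and snap-freeze each segment. Measure all groups in the same session, expressing IL-18 per unit of tissue weight or protein. Because plate antibodies may recognize both forms, also blot each animal separately and require more of the 18 kDa product, as distinct from the 24 kDa precursor.

Analyze the segments separately. Within each environment, subtract the wild-type mean from the heterozygous mean and from the homozygous mean. Then subtract each SPF contrast from its germ-free counterpart, and test these genotype-by-housing interactions.

Support for this strategy is sparse and confined to homozygotes, so the outcome for one copy is an open question. Check the premise by confirming a steep fall in wild-type IL-18 under germ-free conditions.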